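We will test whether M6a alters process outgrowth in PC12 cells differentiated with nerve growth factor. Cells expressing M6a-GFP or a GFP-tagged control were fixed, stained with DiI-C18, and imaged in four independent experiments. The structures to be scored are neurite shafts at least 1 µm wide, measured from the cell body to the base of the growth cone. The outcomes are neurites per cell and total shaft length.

The DiI channel will be used for both constructs. That choice would be doubtful if the outcomes included the membrane tubules M6a can induce, which may be only 100–200 nm across. DiI can fill those poorly and fixation can destroy them, lowering the measurements chiefly in overexpressing cells. Such outcomes would call for tracing the protein's tag and comparing live with fixed cells.

Our scoring definition covers shafts at least five times that width and stops at the growth cone. These structures have a substantial cytoskeleton, survive routine fixation, and are readily outlined by DiI. An unstained tubule projecting from a shaft changes neither outcome.

Files will therefore be coded and analyzed in the standard way. We will select isolated GFP-positive cells whose neurites lie entirely within the field, count qualifying shafts, and sum their centerline lengths. Cell values will be averaged by construct within each experiment. We will report the mean paired difference with its confidence interval, and our conclusions will concern neurite shafts.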